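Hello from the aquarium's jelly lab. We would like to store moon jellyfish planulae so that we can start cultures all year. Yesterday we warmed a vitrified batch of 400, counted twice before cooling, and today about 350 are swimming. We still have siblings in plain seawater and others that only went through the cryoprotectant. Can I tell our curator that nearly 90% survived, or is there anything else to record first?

Please photograph them today, because 350 swimmers need not come from 350 planulae. Coral larvae seem able to fracture during vitrification and warming into smaller bodies that still swim normally. Many deaths plus some splitting could give your total. This is not established for jellyfish, but their sizes will help you judge.

Begin by recounting from video, dropping anything misshapen, motionless or merely spinning. Next, image an unselected 100 or so from each of your three groups, using shallow wells, a flat water surface and a stage micrometer. Fit an ellipse to each body, halve its long axis for b and its short axis for c, and estimate volume as (4/3)πb²c. Plot the three distributions and compare their medians.

If the warmed planulae match their seawater siblings, your recount divided by 400 is a reasonable survival estimate. If they are much smaller, beyond any shrinkage from cryoprotectant, tell the curator that whole-larva survival is at most that figure and may be far lower. Include the median volume ratio either way, and test polyp formation separately.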